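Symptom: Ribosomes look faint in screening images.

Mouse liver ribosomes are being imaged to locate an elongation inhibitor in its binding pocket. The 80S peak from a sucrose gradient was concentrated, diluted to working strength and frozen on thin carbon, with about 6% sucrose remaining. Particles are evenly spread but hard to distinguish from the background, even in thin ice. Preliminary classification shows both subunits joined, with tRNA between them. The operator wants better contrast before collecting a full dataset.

The likely cause is leftover sucrose, which raises the density of the solvent and lowers particle contrast. Remove it by ordinary buffer exchange.

Removal calls for caution with isolated subunits, which can aggregate or lose peripheral rRNA order without sucrose. These particles come from the 80S peak and are visibly assembled. Such ribosomes are routinely imaged in sucrose-free buffer, so the standard remedy applies.

1. Prepare cold, RNase-free buffer, such as 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mm magnesium acetate and 1 mM DTT. Include the inhibitor at its working concentration so that it does not wash out. Avoid low magnesium and high salt, which favour dissociation.
2. Equilibrate a desalting column in this buffer and pass the concentrated stock through it. Alternatively, dilute tenfold and reconcentrate in a centrifugal filter three times, which lowers the sucrose roughly a thousandfold. Do not let the membrane run dry.
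3. Spin the sample briefly in the cold to clear debris, and measure the absorbance at 260 nm. An absorbance of 1 over a 1 cm path corresponds to roughly 20 nM 80S ribosomes.
4. Adjust to about 100–200 nM as a starting concentration for carbon-coated grids.
5. Place 4 µL on freshly glow-discharged carbon at 4 °C and high humidity. Allow 30–40 seconds for adsorption, then blot and plunge. Make several grids with different blot times.
6. Screen at the same defocus and dose as before. The ribosomes should stand out more clearly. If they remain faint, check ice and carbon thickness.
7. Classify a short collection to confirm that the subunits are still joined and the tRNA is retained. If they have separated, check the magnesium concentration and shorten the handling time.

Once contrast and particle coverage are satisfactory, collect the full dataset and refine around the binding pocket.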